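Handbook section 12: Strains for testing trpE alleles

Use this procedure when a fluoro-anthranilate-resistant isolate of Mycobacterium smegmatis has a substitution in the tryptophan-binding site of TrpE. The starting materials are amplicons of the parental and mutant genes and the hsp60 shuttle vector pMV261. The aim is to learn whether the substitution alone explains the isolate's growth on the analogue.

1. Make competent M. smegmatis first, because mutant ligations go directly into it. E. coli expresses genes from hsp60, and feedback-resistant TrpE can prevent recovery of any correct DH5α clone, probably by disturbing chorismate metabolism. Neither LB nor omitting the partner subunit guarantees protection.
2. Ligate directionally and include a vector-only reaction, whose background tells you how many colonies to test.
3. Exchange the DNA into water to prevent arcing. Pulse most of it at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette.
4. Plate the entire outgrowth on kanamycin (25 µg/mL), as transformants will be scarce. Wait three to five days.
5. Identify clones by junction PCR, which excludes the chromosomal copy. Digest and sequence amplicons spanning promoter and insert, so the plasmid never needs E. coli.
6. Compare analogue susceptibility without tryptophan. A feedback-resistant allele is dominant and should lower it, while parental trpE should match empty vector.

This precaution rests on limited experience in BCG. To check it here, try a little of each ligation in DH5α and see whether only the parental construct emerges.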